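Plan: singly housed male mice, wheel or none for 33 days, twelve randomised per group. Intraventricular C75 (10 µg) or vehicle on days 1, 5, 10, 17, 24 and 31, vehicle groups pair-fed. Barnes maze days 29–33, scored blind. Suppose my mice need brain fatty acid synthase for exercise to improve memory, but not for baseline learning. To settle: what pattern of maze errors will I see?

Picture a runner receiving C75. He is handled, infused and returned to his cage, and over the next few hours the drug reaches his hypothalamus and blunts his appetite. He probably eats less and may run less that night, then recovers over a day or two. His vehicle counterpart gets the same handling and reduced ration, so hunger-related weight loss is largely matched.

Could he lose the memory benefit simply by exercising less? He would need a large, sustained reduction, because mice typically run kilometres nightly and can benefit from considerably less than their maximum. Even losing the whole night after each of six doses removes only about a fifth of his running. That is unlikely to erase the effect, and wheel counts will show whether he recovers as expected.

Between doses, his hippocampus makes some fresh enzyme, but C75 binds slowly and essentially irreversibly, so inhibition should outlast the free drug. Partial recovery could leave a little exercise benefit, although the doses keep interrupting the weeks over which that benefit builds.

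On day 29 he enters the maze five days after his last infusion, and should feel well. On day 31 he is dosed again and could be briefly sluggish. This would affect latency more than errors and should also appear in sedentary C75 mice. Infusing after that day's trials keeps the disturbance small.

Under your assumption, expect errors to fall across training in all four groups, with vehicle runners improving fastest and making the fewest. Sedentary vehicle and sedentary C75 mice should look alike, and C75 runners should sit at or near their level. The groups should start similarly and separate as they learn, possibly converging if the task becomes easy. The decisive result is the exercise-by-drug interaction: wheels reduce errors with vehicle, but do little or nothing with C75.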